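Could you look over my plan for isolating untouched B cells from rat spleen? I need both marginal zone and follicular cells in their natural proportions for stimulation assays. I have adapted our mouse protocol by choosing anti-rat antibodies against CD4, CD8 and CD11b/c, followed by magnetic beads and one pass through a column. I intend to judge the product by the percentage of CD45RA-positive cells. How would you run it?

Take anti-CD4 out of the cocktail, and remove T cells with anti-CD3 or anti-TCRαβ, keeping CD11b/c for myeloid cells. Unlike their mouse counterparts, most rat marginal zone B cells carry CD4, nearly half at T-cell levels. Your column could retain half or more of them while follicular cells pass through, and CD45RA purity would still look excellent.

That loss is a prediction from staining, so check your own run. Divide output by input cell numbers separately for marginal zone cells (CD45RA-positive, HIS57-bright) and follicular cells. The two recoveries should be similar.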